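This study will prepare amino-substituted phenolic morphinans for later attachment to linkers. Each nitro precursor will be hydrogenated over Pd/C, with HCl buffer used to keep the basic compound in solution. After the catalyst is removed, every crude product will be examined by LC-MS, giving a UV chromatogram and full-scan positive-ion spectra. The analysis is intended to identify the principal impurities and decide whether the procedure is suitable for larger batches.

Most analysts would first search for over-reduction at +2 Da, but that misses chlorination, which HCl can cause despite the reducing conditions. We will therefore extract each amine's [M+H]⁺ plus 33.96 and require a coeluting partner two units higher at about one-third intensity. That pattern will be assigned as monochlorinated amine, provisionally substituted on the phenol ring. Because the evidence covers only one substrate, each crude will be assessed individually. Affected batches will be purified before coupling, and subsequent reductions will use the free base with acetic acid replacing HCl.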